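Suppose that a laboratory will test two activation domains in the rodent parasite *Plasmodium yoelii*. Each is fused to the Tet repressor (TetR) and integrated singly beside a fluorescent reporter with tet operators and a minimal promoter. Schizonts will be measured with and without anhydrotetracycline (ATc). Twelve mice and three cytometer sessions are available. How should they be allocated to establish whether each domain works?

Allocation depends on the contrast being estimated, and this one sets a complete, bound protein against vacant DNA. A molecule can have effects just by occupying its place, and these are easily mistaken for its specialised function. In some test-tube ubiquitination reactions, omitting the carrier protein abolishes the product, although a carrier incapable of transfer also supports the reaction, by an unknown route.

Adding ATc amounts to that omission, since TetR leaves the operators with the domain. If bound TetR contributes signal, both domains will be overrated, and extra mice will only make the wrong estimate more precise.

In the related *P. berghei*, TetR alone can drive such a reporter. For *P. yoelii* this is a suspicion, which a TetR-only line should settle. Build it as a single copy with matching locus, promoters and reporter, and verify comparable protein levels. Give each session four mice, one each for wild type, TetR-only and the two fusions, and split each parasite sample into cultures with and without ATc. Treat the three sessions as the replicates, and credit a domain only with its significant excess over TetR-only in untreated cultures.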